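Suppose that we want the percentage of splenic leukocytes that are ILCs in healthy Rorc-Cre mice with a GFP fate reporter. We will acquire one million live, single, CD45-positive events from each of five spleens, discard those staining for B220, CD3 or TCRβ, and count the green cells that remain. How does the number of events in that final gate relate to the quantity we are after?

Let I be the number of labelled ILCs acquired and T the number of labelled T cells. If a proportion p of those T cells evades CD3 and TCRβ exclusion, the gate contains G = I + pT events. Two candidate explanations for the escape stand on equal footing: activation might reduce surface receptor, or weak staining and gate position might misclassify the cells.

Because T greatly exceeds I, even a small p matters. In spleen, pT can reach 70–80% of G, and it consists mainly of αβ T cells.

These cells express CD5, which makes the unwanted term measurable. Stain CD5 in an independent channel, set its threshold from a fluorescence-minus-one control and the same spleen's T cells, and find the positive fraction, f, of G. Provided that CD5-positive events are all contaminants and the others are ILCs, pT = fG, and therefore

I = G(1 − f).

The uncorrected count is too high by a factor of 1/(1 − f), which is fivefold when f is 0.8. Measure f in each spleen and report 100 × G(1 − f)/1,000,000 as the ILC percentage.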